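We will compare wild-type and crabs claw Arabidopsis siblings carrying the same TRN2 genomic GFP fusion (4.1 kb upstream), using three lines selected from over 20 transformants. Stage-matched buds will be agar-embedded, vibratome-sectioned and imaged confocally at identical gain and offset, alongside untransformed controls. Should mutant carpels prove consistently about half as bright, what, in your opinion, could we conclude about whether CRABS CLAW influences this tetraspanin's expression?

A genomic GFP fusion is transcribed from the gene's own regulatory sequences and translated as a tagged protein, so its fluorescence reflects the balance of production and turnover. Comparing siblings that carry the same insertion controls for position effects, and agreement among three lines makes an insertion-specific accident unlikely. Stage matching, fixed imaging settings and untransformed controls address developmental differences and autofluorescence, while sectioning reduces differences in optical depth.

GFP is nearly as large as a tetraspanin, so it is reasonable to ask whether the tag impairs TRN2 folding, trafficking or function. However, both genotypes make the identical fusion, and a general defect would affect them alike. To create a twofold difference, the tag would have to behave differently specifically in crabs claw carpels, and nothing here suggests that. Nor does the fusion need to be fully functional to report a difference in expression. Complementation of a trn2 mutant would matter for claims about where the working protein acts, but your question does not depend on it.

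A consistent halving would therefore support the conclusion that CRABS CLAW promotes TRN2 expression in carpels, as measured by accumulation of the fusion protein. The remaining signal would show that CRABS CLAW is needed for the normal level, while other inputs sustain some expression without it. The regulation could be direct or indirect, and either would justify saying that CRABS CLAW positively influences this tetraspanin's expression.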